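**Choosing the plasmid dose for lipofection**

In a prostate cancer cell line that responds strongly to foreign DNA, the standard plasmid dose costs you expressing cells. Cutting DNA tenfold while keeping lipid volume unchanged raises the positive fraction from roughly 40% to 70%. For such cells, start with less DNA and the full amount of lipid.

The lower dose also cuts transcripts of one interferon about fivefold, although most antiviral genes stay induced. Cytosolic DNA triggers innate defenses, and weaker activation of those defenses is the likely reason for the gain. However, the lipid-to-DNA ratio also rises tenfold, which could itself improve delivery. Holding lipid constant captures the benefit either way.

The effect is established for PC-3 cells with Lipofectamine LTX and an EF1α-driven GFP plasmid, one to two days after transfection. A low dose is the best bet in other lines with a strong interferon response to transfection, but check before relying on it with different cells, reagents or constructs. The standard dose remains a reasonable start for cells that already transfect well. The gain is in the fraction of positive cells, so measure brightness or protein yield if that is what you need.

If your system differs, compare 1, 0.25 and 0.1 µg DNA at fixed lipid on one plate, measuring percent positive, brightness and viable count. Keep the dose that gives the most viable cells bright enough for your purpose.

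For the prostate line, proceed as follows.

1. Use 50,000 cells per well in a 24-well plate.
2. Prepare complexes with 0.1 µg plasmid, instead of 1 µg, and 2.75 µL lipid reagent per well. Do not scale the lipid down with the DNA.
3. Leave out carrier DNA and empty vector as a free precaution. Topping up restores the original DNA load and ratio, so it may cancel the gain.
4. Add the complexes to the cells. Serum-free medium is workable for this step.
5. Measure the positive fraction at 24 to 48 hours.

Keeping serum present during lipofection at a conventional lipid-to-DNA ratio adds several percentage points in this line, but check before counting on that gain with the low-dose recipe. If you need nearly every cell positive, use electroporation and watch viability. Expect about 90% positive cells, against about half with conventional lipofection. This is not a like-for-like comparison, because DNA per cell and handling also differ and could contribute.

For routine lipofection of these cells, use 0.1 µg plasmid per well with the full lipid volume and no carrier.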